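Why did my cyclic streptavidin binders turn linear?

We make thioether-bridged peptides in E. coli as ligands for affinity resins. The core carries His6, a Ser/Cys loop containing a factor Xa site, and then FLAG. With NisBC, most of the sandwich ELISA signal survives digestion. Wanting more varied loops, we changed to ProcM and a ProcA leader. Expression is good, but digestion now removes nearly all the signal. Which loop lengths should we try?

Keep your loop for now, and replace FLAG with HA. ProcM has to work on everything you placed after the leader, including the detection tag. FLAG puts a dense, mostly acidic patch beside the ring, and a core that NisBC accepts can fail with ProcM for that reason. ProcM's tolerance of many natural cores does not guarantee tolerance of tags.

Express the HA and FLAG versions side by side. Capture through His6, detect the other tag, and calculate percent resistance as 100 × digested signal / mock-digested signal. Set the background with a culture lacking ProcM and with separate Ser-to-Ala and Cys-to-Ala mutants. Add a Ser-to-Thr version too. Dehydrated threonine cyclizes less readily on its own, so reduced but persistent resistance supports enzymatic closure.

If HA also stays at background, try a natural ProcM substrate and look for a loss of 18 Da per dehydration. Rings need confirming by fragmentation, since closure changes no mass.

The evidence for this swap is narrow, and charge is only the suspected cause, which is why you should run both tags.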